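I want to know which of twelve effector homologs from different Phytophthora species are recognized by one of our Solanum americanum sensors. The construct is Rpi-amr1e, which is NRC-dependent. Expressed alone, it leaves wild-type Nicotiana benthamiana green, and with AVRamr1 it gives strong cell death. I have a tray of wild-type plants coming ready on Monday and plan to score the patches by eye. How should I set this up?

I'll co-infiltrate Rpi-amr1e with each homolog straight into the wild-type plants. Each leaf will also get the sensor with empty vector and the sensor with AVRamr1, and I'll test every homolog without the sensor in case it damages tissue by itself.

The sensor's origin does remind me of its relatives Rpi-amr5 and Rpc2. Those two activate the NRC helpers of N. benthamiana with no effector present, making every patch look positive. They can be screened in nrc2/3/4 plants supplied with S. americanum NRC2.

But the reason for that arrangement is death from the sensor alone. Rpi-amr1e is quiet in wild type and responds to its effector there, so the resident helpers already do just what I need. Replacing them would add a construct and a wait for plants without removing any background.

I'll rotate the patch positions across several plants and use our usual density and scoring day. A homolog will count as recognized if it reproducibly kills only with Rpi-amr1e. Monday's infiltration goes ahead as planned.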